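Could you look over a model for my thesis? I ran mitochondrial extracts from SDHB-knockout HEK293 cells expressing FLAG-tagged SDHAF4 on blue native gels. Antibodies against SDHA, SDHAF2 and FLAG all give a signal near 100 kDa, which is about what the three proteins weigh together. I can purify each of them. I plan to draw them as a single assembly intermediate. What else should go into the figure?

Hold off on drawing them in contact. SDHAF4 is small and disordered, and SDHA complexes containing it can run near 150 kDa. Meanwhile, an SDHAF4 oligomer can reach 100 kDa without any partner.

Your key panel is a set of standards. Reconstitute SDHA–SDHAF2, SDHA–SDHAF4 and the ternary complex, verify their contents, and keep them at 4 °C so SDHAF2 stays bound. Run them beside your extract. Also run each protein alone at several dilutions on native and SDS gels, looking for a ladder that SDS collapses. Probe entire lanes for everything.

Next, compare SDHAF4 knockout and rescue cells, and test whether co-precipitation with SDHA tracks the upper band. Measure FLAG-SDHAF4 expression, because overexpression may create oligomers whose presence at natural levels is uncertain.

If your SDHAF4-containing complexes run near 150 kDa, draw the 100 kDa band as probable SDHA–SDHAF2, perhaps with free SDHA, and draw SDHAF4 oligomers separately. Reported positions conflict, with some below 100 kDa, so let your own standards decide.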